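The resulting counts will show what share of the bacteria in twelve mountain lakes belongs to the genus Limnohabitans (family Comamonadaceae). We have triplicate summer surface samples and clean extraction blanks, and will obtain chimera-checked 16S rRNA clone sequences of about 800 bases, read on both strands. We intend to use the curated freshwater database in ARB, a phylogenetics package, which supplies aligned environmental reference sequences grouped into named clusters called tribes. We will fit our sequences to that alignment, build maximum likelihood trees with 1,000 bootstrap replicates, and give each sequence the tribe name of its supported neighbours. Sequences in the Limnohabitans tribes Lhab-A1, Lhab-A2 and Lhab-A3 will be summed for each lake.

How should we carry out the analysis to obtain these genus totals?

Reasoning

Do those three tribes add up to the genus? Tribes are clusters drawn around environmental sequences, whereas Limnohabitans is anchored to cultured type strains. The labels stay fixed in a database release while new isolates and sequences keep changing the known boundaries. The freshwater scheme also contains Lhab-A4, so the prefix alone cannot settle membership. A mountain lake lineage could fall inside the genus but outside all three tribes, while a tribe could include sequences outside the genus. Would bootstrapping expose that? No, because it measures support for a grouping, whatever name is attached. The error could also differ between lakes, distorting their ranking.

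Are 800 bases enough? A 3 percent difference gives about 24 differing positions, but a 1 percent difference gives only eight. Close tribes may therefore be hard to separate. Confusion within the genus leaves the total unchanged, provided I do not discard sequences merely for lacking a tribe. Confusion with neighbours such as Rhodoferax and Curvibacter does matter, so the tree needs reliable landmarks on both sides of that boundary.

What about changes introduced during amplification? Polymerase errors should affect around a base per clone or fewer, too little to move many across genera. Chimeras have been checked, and the blanks are clean. Differences in gene copy number mean that the result is a share of 16S sequences, but that is the ordinary meaning of such a survey and needs no redesign.

The real risk is miscounting the genus by treating three tribe names as its definition. I am fairly sure that equivalence is unsafe, though I cannot tell how large the error would be here. I would build the trees with full-length type-strain sequences of Limnohabitans and neighbouring genera included, then count every clone within the supported Limnohabitans clade, regardless of tribe, and divide by all bacterial clones in that sample. Clones unresolved at the boundary should be reported separately, giving each lake a lower and an upper total.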